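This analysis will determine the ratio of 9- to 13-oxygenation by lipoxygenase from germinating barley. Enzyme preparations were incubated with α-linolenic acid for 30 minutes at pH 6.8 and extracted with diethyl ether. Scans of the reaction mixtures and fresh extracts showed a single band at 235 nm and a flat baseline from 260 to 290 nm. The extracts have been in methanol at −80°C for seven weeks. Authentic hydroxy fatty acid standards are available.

Methanol storage distorts a profile when the extract contains an allylic epoxide. The 15,16-epoxytriene from α-linolenic acid, apparently much more durable than leukotriene A4, can persist through this kind of workup and slowly give a 1:1 pair of 9-methoxy-16-hydroxy artifacts. However, that epoxide and its triene diols absorb near 260, 270 and 280 nm. These samples showed only conjugated diene absorption before storage, as expected for ordinary hydroperoxides. Methanol is suitable for those, so the stored extracts will be analyzed by the standard procedure.

1. We will reduce the hydroperoxides with triphenylphosphine and prepare the methyl esters.
2. We will separate the esters on silica with 0.7% isopropanol in hexane, monitoring at 235 nm.
3. We will assign the 9- and 13-hydroxy products against the standards and confirm their positions by GC/MS of the trimethylsilyl ethers.
4. We will divide the 9-hydroxy peak area by the 13-hydroxy peak area, since their diene chromophores respond almost equally.

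The ratio will be reported for each preparation, together with the mean and spread across preparations.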